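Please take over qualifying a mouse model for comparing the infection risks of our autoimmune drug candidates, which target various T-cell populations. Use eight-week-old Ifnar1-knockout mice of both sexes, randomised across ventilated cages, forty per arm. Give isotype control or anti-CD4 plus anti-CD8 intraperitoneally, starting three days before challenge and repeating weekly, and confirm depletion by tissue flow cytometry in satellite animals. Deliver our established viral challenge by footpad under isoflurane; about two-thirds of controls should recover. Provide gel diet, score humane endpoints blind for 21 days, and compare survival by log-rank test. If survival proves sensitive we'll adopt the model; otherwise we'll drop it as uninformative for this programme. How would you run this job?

Survival here reflects both damage done by the virus and damage done by the response to it. Without type I interferon signalling, mice might die before T cells matter, but recovery in two-thirds of controls suggests room to detect harm. Forty per arm should reveal a large effect, such as survival halving. Incomplete depletion is covered by weekly dosing and tissue flow cytometry, assuming the staining antibodies are not blocked by the depleting ones.

The harder problem is that T cells can push survival in either direction. Removing CD4 cells can weaken antibody responses and viral clearance. Removing C8 cells can also impair clearance, but may spare mice lethal tissue injury, particularly if your virus reaches the nervous system. Combined depletion could therefore leave heavily infected animals surviving about as well as controls, though results on this differ between labs. You would see the same overlapping curves if T cells were irrelevant.

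That matters because your candidates target different populations. Double depletion is not necessarily their worst case: a drug that removes CD4 help while leaving damaging CD8 cells intact could be more lethal. A flat result could lead you to discard a useful model, while a positive result would not show which subsets it can assess. I cannot say how likely cancellation is without knowing the virus, but it is plausible enough to make the rejection rule unsafe.

I would keep your challenge, care and endpoints, with two additions. Include CD4-only and CD8-only depletion arms, and measure viral burden in blood and target organs of infected satellites, sampled before deaths usually begin, and in day-21 survivors. Adopt the survival model for those populations whose removal clearly worsens outcome. If burden rises while survival holds or improves, survival risks making a drug look falsely safe, although the model may still serve with a virological endpoint. If neither changes in any arm, I would be fairly confident in dropping it.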